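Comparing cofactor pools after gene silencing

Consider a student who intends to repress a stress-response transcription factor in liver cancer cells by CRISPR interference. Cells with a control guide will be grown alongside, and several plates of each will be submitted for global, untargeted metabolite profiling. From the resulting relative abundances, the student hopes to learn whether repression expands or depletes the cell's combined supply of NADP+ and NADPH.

Good replication does not secure this answer, because a global profile can report expansion of an NADP pool that is really depleted. The effect is established in just one lung cancer cell setting and remains unexplained, so other systems must be checked individually.

The essential step is to start again from living cells, as no reinjection can repair an extract. Fresh plates of both groups are washed twice with PBS and, without trypsinization, quenched on dry ice in acidified 2:2:1 acetonitrile:methanol:water containing the internal standard 15N5-ADP. Since acid destroys NADPH, every 22 volumes of extract promptly receive 3 volumes of 2 M ammonium bicarbonate, giving pH 8. After three cycles of freeze-thawing and sonication, the ice-cold extracts are centrifuged. Each form is quantified against standards by targeted LC-MS, and the two assays are compared after normalization to cell number.

Agreement permits the direction to be reported. Disagreement calls for spiking both groups with each form at extraction. If unequal recovery could explain the targeted result, the student claims neither direction. Otherwise the student reports that result together with the discrepancy.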